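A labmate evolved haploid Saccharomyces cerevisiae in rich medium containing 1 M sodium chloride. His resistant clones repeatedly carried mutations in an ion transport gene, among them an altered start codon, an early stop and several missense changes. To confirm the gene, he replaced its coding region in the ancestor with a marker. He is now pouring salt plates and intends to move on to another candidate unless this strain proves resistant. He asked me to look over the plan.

He could end up abandoning the causal gene. Start losses and early stops need not behave like complete removal, and a deletion can be salt sensitive even when those alleles confer resistance. Agreement on lithium or a reporter would not exclude this. He should introduce several exact evolved changes, including a missense and an apparent null, at the ancestor's native locus. He should then spot tenfold dilutions beside the ancestor and evolved clones, on his original salt medium and unsalted medium. A reconstruction matching its evolved clone establishes sufficiency, however the deletion beside it grows.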